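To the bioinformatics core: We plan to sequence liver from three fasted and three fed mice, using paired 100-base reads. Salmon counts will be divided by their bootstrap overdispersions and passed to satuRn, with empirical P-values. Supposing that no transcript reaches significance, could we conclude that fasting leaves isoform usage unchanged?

You would be interpreting silence from a small experiment, analysed with a correction borrowed from another model. Silence means little when a test rarely detects anything, and a correction can harm a model whose assumptions differ.

With three mice per group, satuRn can miss practically every real switch, so you could wrongly dismiss fasting. Division can also push false hits up its ranking, possibly because unequal divisors distort each transcript's share of its gene, though this is untested.

Keep the divided counts for edgeR, version 4.6 or later. Run filterByExpr, normLibSizes, glmQLFit and diffSplice, which tends to find far more at this size while controlling false discoveries. Give satuRn only raw estimated counts. Other labs report mixed results, so simulate known switches at your sample size and check which analysis recovers them before interpreting an empty list.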